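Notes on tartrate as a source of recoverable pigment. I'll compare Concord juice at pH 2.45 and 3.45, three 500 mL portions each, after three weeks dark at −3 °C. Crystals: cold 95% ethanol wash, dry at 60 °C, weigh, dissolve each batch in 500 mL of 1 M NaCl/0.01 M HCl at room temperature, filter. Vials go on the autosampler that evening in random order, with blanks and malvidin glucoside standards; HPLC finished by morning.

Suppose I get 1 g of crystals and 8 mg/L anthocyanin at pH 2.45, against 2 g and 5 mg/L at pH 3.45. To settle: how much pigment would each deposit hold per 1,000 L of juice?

Each deposit comes from 500 mL of juice and is dissolved in 500 mL, so the extract concentration equals the pigment recovered per litre of juice. This requires complete dissolution, which is reasonable: 2 g gives 4 g/L, below the room-temperature solubility of potassium bitartrate, and the acid and salt help.

The two extracts are not in quite the same solvent, however. About 11 or 21 mM bitartrate buffers the 10 mM HCl, giving roughly pH 2.4 and 2.9. More pigment will be in colourless forms in the second extract, which would bias a direct absorbance reading. A strongly acidic HPLC mobile phase largely restores the flavylium form, leaving only slowly reverting chalcone and a little overnight degradation. Erasing the difference would require an extra loss of nearly 40%, which is unlikely overnight at these pH values. Reinjecting a further acidified aliquot after equilibration would check this.

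The standard also differs from the samples. Concord pigments are rich in delphinidin and cyanidin derivatives, some acylated, and their responses differ from that of malvidin glucoside. That error will not cancel exactly if the deposits differ in composition, but a 1.6-fold gap would require an implausibly large shift. It mainly affects the absolute masses.

Per 1,000 L of juice, the washed deposit would hold about 8 g of anthocyanin in 2 kg of crystals at pH 2.45, and 5 g in 4 kg at pH 3.45, as malvidin glucoside equivalents. The more acidic juice yields 1.6 times as much pigment, at 4 versus 1.25 mg per gram of crystals.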